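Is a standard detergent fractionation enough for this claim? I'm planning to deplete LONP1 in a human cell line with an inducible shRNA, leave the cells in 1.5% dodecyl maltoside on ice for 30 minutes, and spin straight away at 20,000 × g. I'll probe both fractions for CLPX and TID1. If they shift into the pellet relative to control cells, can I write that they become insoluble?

Yes, you can. The case that needs more care is COX2, a membrane protein. It pellets from mild detergent extracts of LONP1-depleted human cells, but sonicating before the spin reduces the amount. Anyone wanting to call COX2 strongly insoluble would need to show that its excess pellet survives that treatment.

Your targets are CLPX and TID1, though. After LONP1 depletion in human cells, these two matrix proteins are just as insoluble in sonicated NP-40 as they are in unsonicated dodecyl maltoside or Triton X-100. For this pair and this perturbation, your preparation gives the same answer as the harsher one.

Carry on with your protocol. Spin for 20 minutes at 4°C, save the supernatants, and wash the pellets twice with PBS. Give each pellet an hour in one lysate volume of 8 M urea with 1% SDS, and load equal volumes. If pellet/(pellet + supernatant) rises over the control, write that CLPX and TID1 become insoluble after LONP1 depletion.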